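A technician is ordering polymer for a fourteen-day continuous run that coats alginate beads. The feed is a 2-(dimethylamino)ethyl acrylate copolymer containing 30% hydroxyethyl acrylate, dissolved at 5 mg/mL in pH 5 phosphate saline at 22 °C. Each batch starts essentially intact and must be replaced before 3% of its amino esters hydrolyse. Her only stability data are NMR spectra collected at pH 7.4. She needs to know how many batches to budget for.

Question 1. Can she rescale her data by hydroxide concentration?

No. That predicts a 250-fold slowdown and suggests one batch, whereas the initial slowdown is only about sixfold.

Question 2. Which rate should govern her order?

She needs the initial rate at pH 5, roughly 0.016 per day, because the fast first phase consumes much of her allowance. She should check it by NMR in the feed.

Question 3. How many batches should she plan?

Each conservatively lasts −ln(0.97)/0.016, or about 1.9 days, so she should plan eight.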